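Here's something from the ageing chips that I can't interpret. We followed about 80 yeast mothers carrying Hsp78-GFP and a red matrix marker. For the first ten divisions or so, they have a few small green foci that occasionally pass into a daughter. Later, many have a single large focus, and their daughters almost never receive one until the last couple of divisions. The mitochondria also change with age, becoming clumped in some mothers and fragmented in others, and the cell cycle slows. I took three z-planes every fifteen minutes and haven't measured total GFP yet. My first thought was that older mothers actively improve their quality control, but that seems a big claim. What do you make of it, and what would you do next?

My best bet is passive retention. Small aggregates merge into one that rarely passes through the bud neck, and the late transmission reflects failing asymmetry in dying mothers. Ordinary fission and fusion may help gather them. That could protect daughters without any improvement in quality control.

Three other explanations deserve checking:

- Clumping or fragmentation may restrict transport of the mitochondria carrying the focus. If the clumps are nets, they may also concentrate aggregates, so check whether large foci form there. Retention should then follow morphology more closely than age.
- Your sampling may miss small foci and brief visits to the bud. Three planes don't cover an enlarged mother, and several nearby foci can look like one.
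- The focus may reflect the reporter. Hsp78 is stress inducible, GFP can promote clustering, and declining import in old cells can leave precursors outside mitochondria. Check that foci lie within the red signal.

I'd start with the existing movies. For each division, score focus number, size, distance from the neck, morphology, cycle length and transmission, aligning by both birth and death and treating the mother as the replicate. Crucially, calculate transmission per focus. If each has a 10% chance of passing, five foci give about 41% of daughters one, whereas a single focus gives only 10%. That alone could explain your result. Also compare total and focal GFP with the red signal, treating these as rough estimates.

Next, image young and old mothers with full stacks at 0.4 µm spacing every one to two minutes for a single division, keeping a lightly imaged group as a phototoxicity control. Ask whether foci of similar size and position are retained differently with age, and whether daughters still receive their usual share of mitochondria. Confirm the pattern with a monomeric tag or an independent misfolding matrix reporter.

If you later test whether fission and fusion drive the merging, use dnm1Δ fzo1Δ, which lacks both but stays tubular. Delete DNM1 first to preserve mitochondrial DNA. On its own, dnm1Δ forms nets that concentrate aggregates and can mask a retention defect.

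If an age effect survives, give young and old cells a mild heat pulse and compare how quickly new foci dissolve. Faster clearance in old mothers would support your idea. Until then, I'd describe this as age-associated coalescence and retention of Hsp78 foci.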